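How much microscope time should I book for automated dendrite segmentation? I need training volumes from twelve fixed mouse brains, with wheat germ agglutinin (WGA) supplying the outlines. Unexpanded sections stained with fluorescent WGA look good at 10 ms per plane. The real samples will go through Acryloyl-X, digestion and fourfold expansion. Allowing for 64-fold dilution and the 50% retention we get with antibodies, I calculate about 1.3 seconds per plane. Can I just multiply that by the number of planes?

**Best answer:** Hold off on booking, because those gels may be too dim to segment. Mean intensity scales as R/E³, where R is the retained fraction and E is linear expansion. You have borrowed R from antibodies, but WGA offers few lysines for Acryloyl-X to attach to, and much of it apparently escapes.

Change the labeling first, washing between steps. These amounts are only starting points.

1. Permeabilize mildly and apply biotinylated WGA at 5–20 µg/mL at least overnight.
2. Apply acrylamide-modified streptavidin at 10–20 µg/mL overnight, avoiding free biotin. It will polymerize into the gel and record where the lectin was.
3. Anchor, gel, digest and remove the protease.
4. Apply a biotin-coupled fluorophore at about 1 µM overnight, then wash and expand.

Evidence for the loss is qualitative and labs disagree, so make one such gel alongside a direct-label gel and a no-WGA control. Take your exposure from the expanded pilot and calculate the booking from that. Plan to annotate major dendrites, since the finest axons are unlikely to be traceable.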